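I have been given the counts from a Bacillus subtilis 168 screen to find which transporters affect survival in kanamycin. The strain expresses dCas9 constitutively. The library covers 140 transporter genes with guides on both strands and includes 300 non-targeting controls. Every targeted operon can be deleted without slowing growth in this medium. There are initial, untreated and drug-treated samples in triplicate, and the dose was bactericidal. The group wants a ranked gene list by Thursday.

My default is to score the guides that pair with the coding strand, since they repress strongly. Would that lose anything here?

It loses hits when a library includes highly dosage-sensitive essential genes, particularly ribosomal ones. Constitutive dCas9 removes their strong guides from the pool before the stress begins. Their mild template-strand guides then become the only usable alleles, and they tend to rise as a class under lethal treatment.

But these operons can all be deleted at no growth cost. Even full repression should leave the cells in the pool, and a small drop in expression should do little. There are no missing essential genes to recover, so the default is right.

First, I will label the guides by strand and take the coding-strand set for scoring. Averaging in the others would only dilute real effects.

Second, I will convert counts to frequencies and calculate log2(untreated/initial) for baseline fitness, which should sit near zero. The drug response is log2(kanamycin/untreated).

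Third, I will plot replicate agreement against untreated counts and place the cutoff where agreement deteriorates. Each gene needs at least two passing guides. Any gene with fewer will be listed as insufficiently covered.

Fourth, I will average the passing guides for each gene and calculate Z = (gene mean − control mean)/control standard deviation, using the 300 non-targeting guides. I will also compare each gene's guides with those controls by a Mann-Whitney test and apply a Benjamini-Hochberg correction.

Finally, I will rank by Z, with negative values indicating that repression sensitizes cells and positive values indicating protection. I will mark genes that share an operon, because repression also affects downstream genes, and suggest colony counts on individual strains for the best candidates. That ordinary coding-strand ranking is what I will send on Thursday.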